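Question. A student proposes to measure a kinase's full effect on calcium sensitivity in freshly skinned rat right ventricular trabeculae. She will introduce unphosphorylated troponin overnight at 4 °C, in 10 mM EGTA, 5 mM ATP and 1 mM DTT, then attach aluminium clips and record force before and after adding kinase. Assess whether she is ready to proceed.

Model answer. The tissue waits many hours with nothing to inactivate its enzymes, so its starting state may be progressively lost. Unfixed brain similarly digests itself during prolonged warm staining.

Here, retained kinases probably phosphorylate incoming troponin I, even in the cold. Her baseline may carry about 0.9 mol phosphate per mol, and she would underestimate the effect.

She should add a dephosphorylation step after exchange, immediately before recording. This means washing away ATP and EGTA, then applying 3,000 units/mL lambda phosphatase in rigor buffer with 1 mM MnCl₂ for one hour at room temperature. After washing in relaxing solution, she should compare each trabecula with its own dephosphorylated baseline.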